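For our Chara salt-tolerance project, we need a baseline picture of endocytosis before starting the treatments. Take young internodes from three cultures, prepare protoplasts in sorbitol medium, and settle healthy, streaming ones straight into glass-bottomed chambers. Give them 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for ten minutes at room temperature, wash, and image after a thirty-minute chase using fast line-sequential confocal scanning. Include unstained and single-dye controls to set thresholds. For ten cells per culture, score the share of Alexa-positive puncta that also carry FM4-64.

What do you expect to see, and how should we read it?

Both dyes should enter in the same vesicles, Alexa in the lumen and FM4-64 in the membrane, so my first question is whether so little fluid will be visible. A 100 nm lumen filled at 2 mM holds about 600 dye molecules, and a 60 nm lumen over a hundred. That should be detectable, especially once several vesicles have fed one endosome.

Streaming could separate the two colours, but even at 50 to 100 µm per second, a millisecond between lines shifts a punctum by no more than 0.1 µm, below the optical resolution. Chloroplast fluorescence and bleed-through are covered by the controls, and there is no wall to trap dye. Membrane retrieved during shrinkage in sorbitol should mostly have gone in before labelling, although I would still call this a protoplast baseline, since turgid internodes may differ.

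Residual Alexa comes closer to mattering. A thousandfold wash leaves 2 µM, or a few hundred molecules per focal volume, about one vesicle's worth. However, that signal lies outside the cell, and optical sectioning should reject most of it a micron or two into the cytoplasm. The Alexa-only cells will show that background directly.

Thirty minutes is long enough for several rounds of fusion and sorting. FM4-64 can recycle to the surface while fluid moves on to later compartments, so some Alexa puncta may fall below the red threshold. I am fairly confident of substantial overlap, but much less sure of its exact size.

I would run this as written, expecting most Alexa puncta to carry FM4-64, alongside many FM-only structures that do not enter the score. I would report the share for each culture, treating the three cultures as the replicates, and read it as how much fluid and membrane still share compartments after the chase. It does not measure uptake rate, and an Alexa-only minority would not establish a separate entry route.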